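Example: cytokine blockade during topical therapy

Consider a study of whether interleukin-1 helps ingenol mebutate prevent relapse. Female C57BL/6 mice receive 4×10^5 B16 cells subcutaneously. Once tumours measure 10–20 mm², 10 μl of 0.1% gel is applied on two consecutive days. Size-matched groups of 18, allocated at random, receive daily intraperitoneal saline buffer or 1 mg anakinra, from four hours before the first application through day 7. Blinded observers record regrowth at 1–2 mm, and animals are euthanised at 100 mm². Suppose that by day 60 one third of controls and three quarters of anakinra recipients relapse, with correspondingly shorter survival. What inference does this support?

Your groups are randomised, size-matched and given the same gel and injection schedule, so the extra relapses can reasonably be attributed to anakinra. The main question is whether it weakened the response to ingenol mebutate or simply made B16 grow faster, since there is no arm receiving anakinra without active gel.

For a growth effect to explain this, about a week of a short-lived antagonist would have to more than double the proportion relapsing by day 60. B16 grows quickly, so a modest change in growth rate would mostly shift the date on which surviving cells become visible, and 60 days leaves ample time for slower control tumours to appear. Interleukin-1 also tends to support B16 growth through inflammation and angiogenesis, so blocking it would be expected to do little or slow growth. That makes this explanation unlikely. A difference in lasting cure fits much better with more tumour cells surviving the treatment period, when the drug provokes intense local inflammation. Placebo-gel arms with and without anakinra would document this, but their absence does not overturn the reading.

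You can infer that interleukin-1 receptor signalling during and shortly after treatment contributes to ingenol mebutate's prevention of relapse in this model. The shorter survival follows from those relapses and is not independent evidence. Because anakinra blocks both interleukin-1 alpha and beta, the experiment does not distinguish between them or identify the responding cells, although neutrophil recruitment and activity would be a sensible next thing to examine.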